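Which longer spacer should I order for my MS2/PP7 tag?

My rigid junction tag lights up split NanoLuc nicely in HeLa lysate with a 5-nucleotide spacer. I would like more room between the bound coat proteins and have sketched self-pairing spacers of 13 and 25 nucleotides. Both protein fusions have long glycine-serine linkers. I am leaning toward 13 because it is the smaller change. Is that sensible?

Best answer: Light from a rigid two-hairpin tag depends strongly on the angle between the hairpins, and that angle advances about 33 degrees per added base pair. I would pick 25.

Fold the full tags and count the new pairs. For a spacer that forms both strands, start with pairs = (new length − working length) / 2. Your 13 adds four pairs, or about 130 degrees, close enough to a half turn that it could read as background. Your linkers are unlikely to save it. Your 25 adds ten pairs, or 330 degrees, nearly restoring the original orientation. At 0.28 nm per pair it also adds 2.8 nm, so expect less light than you have now. Skipping the division by two would double all these estimates.

The rule is approximate and has little support beyond one family of junctions. If you can, order a ladder from 5 to 27 and compare equal RNA amounts against reporter alone. Look for signal that falls and then returns, and rule out misfolding in anything dark.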